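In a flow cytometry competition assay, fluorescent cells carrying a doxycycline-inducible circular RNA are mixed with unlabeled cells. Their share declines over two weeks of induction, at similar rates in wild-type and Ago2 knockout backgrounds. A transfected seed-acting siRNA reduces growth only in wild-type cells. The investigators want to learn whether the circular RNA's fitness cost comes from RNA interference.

Let R be the ratio of labeled to unlabeled cells. With exponential growth, the fitness cost over time t is ln[R(0)/R(t)]/t. Subtract the cost of the negative control in the same genotype, and call the remainder C.

As a simple model, write the knockout's cost as C = S + N. Here S is seed repression through the remaining Argonautes, and N covers other mechanisms. Persistent cost demonstrates N only if S is near zero.

The siRNA shows that S is near zero for a transfected duplex. But S can depend on delivery, since expressed hairpins can stay active in Ago2-null cells where transfected siRNAs fail. That zero therefore cannot be substituted into the circular RNA's equation.

It follows that we need expressed RNAs whose cost is known to come from seeds. Run at least two such shRNAs and a scrambled control with comparable vectors, selection, induction and sampling, and confirm expression. If their costs vanish in the knockout while the circular RNA's remains, the result argues against interference. If their costs persist, S and N remain unresolved, and we know only that Ago2 is unnecessary.

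Laboratories differ on this delivery effect, so measure it in your own background.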